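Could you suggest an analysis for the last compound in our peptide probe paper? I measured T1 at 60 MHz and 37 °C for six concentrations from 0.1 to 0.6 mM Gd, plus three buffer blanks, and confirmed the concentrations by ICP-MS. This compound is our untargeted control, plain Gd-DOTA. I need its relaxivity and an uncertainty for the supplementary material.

Your existing series is enough. I would ask for a much wider range and a separate r1 at each concentration if the chelate carried a peptide, since conjugates can cluster, tumble more slowly and gain relaxivity as concentration increases. Plain Gd-DOTA has no peptide and stays unassociated under your conditions.

Convert each T1 in seconds to 1/T1, then regress those rates, including the blanks, against measured Gd concentration in mM. Check the residuals as usual. Report the slope in mM⁻¹ s⁻¹ with its confidence interval, and give the buffer, field and temperature.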